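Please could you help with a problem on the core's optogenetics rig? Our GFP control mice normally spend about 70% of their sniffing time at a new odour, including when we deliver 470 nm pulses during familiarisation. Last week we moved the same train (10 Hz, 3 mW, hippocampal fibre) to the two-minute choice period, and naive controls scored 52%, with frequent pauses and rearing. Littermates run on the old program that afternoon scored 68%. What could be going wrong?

Most likely the mice can see the flashes and are distracted during the choice. Pausing and rearing fit that, and the littermates' 68% argues against a problem with the odours or room.

1. Check for escaping light by running the train on a connected mouse in the dark. Cover the ferrule junction with black heat-shrink, paint any glowing cement black and use an opaque patch cord.
2. The new program may have changed more than the timing. Measure power and pulse width, and listen for shutter or relay clicks, moving anything noisy outside the enclosure.
3. Light can also reach the retina through the brain. If shielding fails, use a dim blue masking LED at 10 Hz throughout habituation and both phases. Heating is unlikely at 3 mW pulsed.

To separate these in an afternoon, run controls on the new program with the light blocked at the source, blocked at the ferrule with the junction still glowing, or delivered fully shielded. Failure in all three points to sound or the program, recovery with shielding points to leakage, and failure despite shielding, with the source-blocked mice normal, points to light inside the head.

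Before restarting, habituate mice to the train for two or three days and confirm that both preference and total sniffing time recover. Failing that, use the lowest effective power or a red-shifted opsin.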